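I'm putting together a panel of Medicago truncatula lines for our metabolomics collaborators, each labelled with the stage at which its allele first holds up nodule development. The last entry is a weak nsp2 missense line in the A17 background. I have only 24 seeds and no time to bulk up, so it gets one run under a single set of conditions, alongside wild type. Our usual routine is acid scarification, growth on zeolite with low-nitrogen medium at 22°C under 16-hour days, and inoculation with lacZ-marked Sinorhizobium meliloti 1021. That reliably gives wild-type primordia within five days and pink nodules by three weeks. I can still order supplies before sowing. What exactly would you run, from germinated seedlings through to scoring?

A weak nsp2 protein probably passes some Nod factor signal, so where development stalls can depend on how favourable everything else is. With one run, any handicap in the routine could end up recorded as a property of the allele.

Acid can injure embryos, but your scarification already works. Zeolite exchanges cations and holds ammonium, yet your wild type nodulates promptly, and its aeration should limit ethylene accumulation. Low nitrogen eventually starves plants that cannot fix, which is tolerable over four weeks. Missense proteins can be sensitive to heat, but 22°C is mild, and your day length is ordinary.

The inoculum does more than deliver lacZ. Strain 1021 is a relatively poor partner for A17, even though it produces pink nodules. Wild type has enough reserve to cope, whereas a weakened signalling pathway may not. You could then see an arrest caused by the combination. Sinorhizobium medicae WSM419 is a more effective partner and can carry the same marker. Switching costs some comparability with your other lines, but I would accept that and put the strain on the label.

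Staining sacrifices the plant, so about twenty surviving seedlings will support only two useful harvests. Glutaraldehyde fixation should suppress the root's own galactosidase while sparing the bacterial enzyme.

I would order lacZ-marked WSM419 and confirm nodulation and staining on spare A17 before sowing the mutant. Plant equal numbers of both genotypes in your usual conditions, then inoculate after four days with washed bacteria at an OD600 of about 0.05. Harvest eight of each at seven days after inoculation and the remainder at 28 days, recording nodule number and colour before fixation and X-gal staining. Score microcolonies, infection threads and primordia, and section the nodules to score colonisation. Label the line by the earliest stage clearly impaired, distinguishing delay from arrest. I am moderately confident that changing strain will give the truer label.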